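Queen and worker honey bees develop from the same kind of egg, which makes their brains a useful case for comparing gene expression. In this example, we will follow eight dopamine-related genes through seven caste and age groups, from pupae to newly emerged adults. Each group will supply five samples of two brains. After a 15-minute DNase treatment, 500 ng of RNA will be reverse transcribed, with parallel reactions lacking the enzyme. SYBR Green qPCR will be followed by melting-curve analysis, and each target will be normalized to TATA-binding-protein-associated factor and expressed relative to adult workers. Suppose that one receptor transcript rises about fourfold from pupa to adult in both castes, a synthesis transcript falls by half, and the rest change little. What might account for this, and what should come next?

Consider what the brain goes through between these samples. A pupa lies still in a warm, dark cell while its circuits are being wired. A newly emerged adult has chewed its way out and is walking, smelling and feeding. Dopamine signalling has days to adjust to this change, and both castes undergo it.

Collection is a briefer experience. An adult may struggle when caught, while a pupa mostly just cools, so handling could differ by stage. Dopamine release responds within seconds, but a fourfold rise in a receptor transcript would generally take far longer than a few minutes of capture and chilling. With prompt freezing, you should still be measuring the developmental state.

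The pupa is also preparing its cuticle, and its epidermis uses dopamine synthesis enzymes for tanning. Adhering tissue could therefore contribute to the higher pupal synthesis signal. This should be minor in cleanly dissected brains and would not readily explain the receptor rise. A drifting reference gene is another possibility, but it would move all eight targets together. Six steady targets and two moving in opposite directions argue strongly against that.

The likeliest explanation is ordinary brain maturation shared by queens and workers, with more receptor expression as adult circuits become functional and a modest decline in the synthesis transcript after its pupal demand. The pattern offers no evidence of a caste-specific switch, and half as much transcript need not mean less dopamine, since enzyme and transmitter stores persist. Next, I would confirm the two changes with a second reference gene, including an epidermal marker for the synthesis result, and locate the receptor transcript by in situ hybridization to distinguish more expressing cells from more expression per cell. Measuring brain dopamine by HPLC across the same stages, followed by receptor knockdown or pharmacology, would then address function.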